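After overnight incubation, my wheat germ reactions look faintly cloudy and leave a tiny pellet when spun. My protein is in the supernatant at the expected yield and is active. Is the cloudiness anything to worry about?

No, faint cloudiness and a tiny pellet are normal after an overnight wheat germ reaction. Some of the extract's own proteins aggregate during long incubations, and a little magnesium phosphate can precipitate as the energy supply is used. Your protein is soluble, active and at the expected yield, so there is no reason to change the conditions.

Just spin the finished reaction at 12,000 to 16,000 × g for about 10 minutes at 4 °C and move the supernatant to a fresh tube, leaving the last few microlitres behind. Do this before purification, freezing or any optical assay, since particles can clog columns and scatter light. If a little more haze appears after thawing, spin it again.

I'd only look further if the soluble yield or activity dropped, or if a reaction turned heavily turbid or smelled off. For a drop in yield, run equivalent amounts of pellet and supernatant on a gel to see whether your protein is precipitating. A smell suggests microbial growth and calls for fresh, filtered buffers. As things stand, carry on with your experiments.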